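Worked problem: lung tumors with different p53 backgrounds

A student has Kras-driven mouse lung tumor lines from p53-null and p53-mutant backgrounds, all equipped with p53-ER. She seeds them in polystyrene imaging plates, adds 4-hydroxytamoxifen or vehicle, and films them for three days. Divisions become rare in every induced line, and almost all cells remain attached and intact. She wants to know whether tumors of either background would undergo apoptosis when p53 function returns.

The telling detail is that every line was filmed on polystyrene. Such cells may show only arrest as monolayers even when p53 would also kill them in matrix or in a mouse. Agreement between genotypes offers little reassurance, since all shared the same surface.

She should let embedded cultures supply the main answer, retaining plates as a reference. After 48 hours in Matrigel and medium (3:2), colonies receive 100 nM inducer or vehicle, changed daily for 72 hours. The plates get the same treatment, and fusion-free cells control for toxicity in both.

She then counts calcein-positive live cells and ethidium homodimer-positive dead cells at several depths without dissolving the gel. A higher dead share than with vehicle, together with more cleaved caspase-3, indicates apoptosis, provided it is not restricted to large colonies' interiors. Separate EdU wells reveal accompanying arrest.

Why format matters is unresolved, the evidence comes from one model, and other groups report varying outcomes. She should verify the difference in several independent lines per background and, ideally, in tumor sections.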